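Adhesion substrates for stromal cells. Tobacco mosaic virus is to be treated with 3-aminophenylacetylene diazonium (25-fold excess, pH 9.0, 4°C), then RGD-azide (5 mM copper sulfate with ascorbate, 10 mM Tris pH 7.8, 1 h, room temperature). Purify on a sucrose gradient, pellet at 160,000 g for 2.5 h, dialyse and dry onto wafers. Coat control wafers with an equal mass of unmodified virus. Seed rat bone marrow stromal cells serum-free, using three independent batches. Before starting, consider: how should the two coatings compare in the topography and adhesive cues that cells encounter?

Your comparison depends on the rods surviving both reactions, since fragments or loose coat protein would change topography along with peptide display. Diazonium and click couplings originated in small-molecule chemistry, so using them on a protein assembly requires accessible sites and tolerance of alkali and copper. TMV suits this well. Its exposed Tyr139 can be modified without disrupting subunit packing, and its RNA stabilises the rod. Alkaline stripping becomes substantial nearer pH 10 or with prolonged exposure, so cold treatment at pH 9 should cause little damage. Copper and ascorbate can oxidise proteins, but an hour is unlikely to dismantle these rods. To alter the surface appreciably, a large fraction would have to break and then survive your gradient selection, which separates out free protein and small fragments.

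Residual copper or soluble RGD could also impair attachment, especially without serum. However, the gradient, pelleting and dialysis should reduce both by orders of magnitude, leaving traces unlikely to determine the result.

You should therefore expect broadly matched topography, with both coatings made of rods about 300 nm long and 18 nm wide. The short peptide adds little thickness or mass, so equal masses give similar coverage, although local packing may vary with drying. The main difference will be adhesive: modified rods offer densely displayed RGD for integrin binding, while native TMV has no comparable motif. With no serum proteins to mask that contrast, cells should attach and spread better on RGD-TMV and stay rounder and more weakly attached on the control.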